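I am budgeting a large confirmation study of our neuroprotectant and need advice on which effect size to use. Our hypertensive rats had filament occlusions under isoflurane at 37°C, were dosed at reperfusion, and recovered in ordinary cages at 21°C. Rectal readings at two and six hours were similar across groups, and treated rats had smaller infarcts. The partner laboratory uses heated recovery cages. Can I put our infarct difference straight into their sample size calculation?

First, re-estimate the benefit with cages half over a 37°C mat for about six hours, using implanted loggers to verify normothermia every five minutes through 24 hours. Size the study from that estimate.

Unwarmed rats, including vehicle controls, can reach about 34.5°C some 45 minutes after waking, well before your first reading. Isoflurane clears quickly, but thermoregulation lags, and stroke fever cannot be counted on to compensate. The dip is inferred from rats without stroke, so log some unwarmed stroke animals too. Shared cooling might have enhanced your drug's effect, although that is unproven, leaving a warmed study underpowered.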